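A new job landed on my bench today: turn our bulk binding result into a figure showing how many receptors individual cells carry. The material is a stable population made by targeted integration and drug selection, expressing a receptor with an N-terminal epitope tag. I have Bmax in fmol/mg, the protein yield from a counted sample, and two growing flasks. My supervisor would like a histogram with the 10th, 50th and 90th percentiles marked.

Before drawing anything, I must stain one of those flasks and put it through the cytometer beside the parental cells. Binding fixes the average and none of the percentiles. Targeted integration does not rescue me, because a drug-resistant population can be uniform for one receptor yet span undetectable to very abundant for another. A narrow curve could put my 10th percentile near the mean when it belongs near zero. The evidence for such behaviour is only qualitative, so there is no standard width to borrow.

I will split the sample, labelling one part live on ice and the other after permeabilisation. The first reports the surface, and the second includes internal stores that the first would miss. I must look up which of these our radioligand can access. Identically treated parental cells will define the detection limit.

Next comes the scale. With P as picograms of protein per cell, the average count is M = 0.602 × Bmax × P. Each cell gets M times its background-subtracted signal, divided by the mean of that signal over all cells, negatives included. Resampling those values gives my histogram without forcing a shape on it. A single compact positive peak would justify a narrow fit.

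Should the cytometer be unavailable, I will draw alternative panels, all averaging M. The nonexpressing share f will be 0, 0.25 or 0.5. The remainder will be lognormal, with coefficient of variation c spanning 0.35 to 1.5, σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2. I will also try a low count in place of zero, because receptor below detection can still function. These panels are illustrations, and if they tell different stories, the figure needs real data.

Before handing over, I will verify that the histogram retains M, the observed negatives and the high end. If we later sort the brightest tenth for more even cells, both binding and staining need repeating.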